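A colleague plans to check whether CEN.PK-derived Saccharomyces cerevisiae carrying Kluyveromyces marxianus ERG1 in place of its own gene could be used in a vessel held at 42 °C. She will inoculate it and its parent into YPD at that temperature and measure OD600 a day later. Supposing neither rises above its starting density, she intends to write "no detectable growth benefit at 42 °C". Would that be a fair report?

It would. An early tie is misleading for these strains in YPD at 40 °C, where the parent struggles but still multiplies. There the replacement's density advantage first shows in the third daily passage, so a verdict calls for about a week of transfers.

Her vessel, however, runs at 42 °C. That temperature is lethal to this yeast, and the replacement gives no detectable advantage there. With neither strain multiplying, she would have no growing culture to carry forward. She should run the comparison as planned and, if both stay flat, report it in exactly those words.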